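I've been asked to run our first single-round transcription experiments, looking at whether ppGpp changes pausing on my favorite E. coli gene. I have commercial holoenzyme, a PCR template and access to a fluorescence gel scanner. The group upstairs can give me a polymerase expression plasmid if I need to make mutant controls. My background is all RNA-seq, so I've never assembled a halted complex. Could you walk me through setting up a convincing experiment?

Start by making a halted complex that chases cleanly. Use a strong promoter such as T7 A1, followed by roughly 25 to 30 transcribed bases lacking U, then your region of interest.

Incubate 25 nM template with 50 nM holoenzyme for ten minutes at 37°C in 40 mM Tris pH 8, 100 mM KCl, 10 mM magnesium chloride and 1 mM DTT. Add 100 µM matching initiating dinucleotide and 10 µM each ATP, GTP and CTP for another ten minutes. A fluorescent initiator gives one label per RNA, but test incorporation and scanner sensitivity first. Radiolabeling is the fallback.

Split the complexes and add buffer or 200 µM ppGpp, so initiation is identical. Chase with all four NTPs at 100 µM plus 20 µg/mL rifampicin to block reinitiation. Quench at 10, 20, 40, 60, 120 and 300 seconds in formamide and EDTA, omitting dyes that fluoresce in your channel. Finish with a 1 mM NTP chase to distinguish pauses from arrest or termination, and run an 8% urea gel.

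Fit pause decay from three independent experiments, testing ppGpp with and without about 1 µM DksA. Include the his pause as a positive control, and confirm that your polymerase contains omega, which ppGpp site 1 requires. Request the plasmid for binding-site mutants once you see an effect. For site 1, make β′ K615A I619A D622A Q623A with omega intact, and verify loss of binding in elongation complexes. The traditional allele (β′ R362A R417A K615A, ωΔ2-5) spares most of the guanine pocket and may still bind. Compare each enzyme with and without ppGpp, since the guanine-pocket mutant itself pauses less.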